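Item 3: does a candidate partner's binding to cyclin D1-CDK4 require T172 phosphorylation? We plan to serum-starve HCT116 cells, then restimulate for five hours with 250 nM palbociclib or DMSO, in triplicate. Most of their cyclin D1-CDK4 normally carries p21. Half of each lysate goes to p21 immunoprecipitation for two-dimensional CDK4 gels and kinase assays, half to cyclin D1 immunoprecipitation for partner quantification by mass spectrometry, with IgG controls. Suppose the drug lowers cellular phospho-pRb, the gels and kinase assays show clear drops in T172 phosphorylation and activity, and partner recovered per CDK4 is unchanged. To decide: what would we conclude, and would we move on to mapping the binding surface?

Palbociclib occupies the ATP site of CDK4, whereas T172 is phosphorylated by a separate activating kinase. Any loss of that phosphate is therefore indirect and need not affect every CDK4 complex equally. Lower phospho-pRb shows that the drug reached its target, but would be expected even if T172 remained fully phosphorylated. Triplicates and IgG controls address noise and nonspecific recovery, so the interpretation rests on what the gels and kinase assays sample.

A p21 immunoprecipitate is a reasonable proxy for cyclin D1-CDK4 in untreated cells because most of the complex carries p21. It remains a proxy under treatment only if that proportion holds and the p21-free complexes respond similarly. Neither is assured. Activation of p21-bound CDK4 is helped by CDK-dependent phosphorylation of p21, a feedback that palbociclib can interrupt. Complexes without p21 do not need that step, and the drug can stabilize them in their phosphorylated form. T172 phosphorylation and activity could thus fall clearly in the p21 precipitate while persisting elsewhere.

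The partner, meanwhile, is measured in the cyclin D1 precipitate, which contains both populations. If it binds the phosphorylated, p21-free minority, its recovery per CDK4 could stay constant despite an absolute requirement for the phosphate. The usual predominance of p21 does not exclude this, since a partner may occupy only a small fraction of the kinase. Even two-dimensional gels of the cyclin D1 precipitate could show an overall drop while leaving enough phosphorylated CDK4 to bind it. Removing the site is the more direct test.

The supposed result would show only that bulk partner association survives palbociclib, leaving the T172 requirement unresolved. Mapping should wait for one comparison of tagged wild-type and T172A CDK4, expressed at similar levels without drug and recovered through the tag, with partner normalized to assembled cyclin D1-CDK4. If T172A retains binding, the phosphate is dispensable and surface mapping can proceed. If binding falls while cyclin assembly holds, dependence becomes the working interpretation, and mapping should use phosphorylated complexes.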